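At around 10 mM, D-serine starts keeping non-dividing yeast alive longer, for reasons unknown. It's supposed to be the do-nothing mirror image of the nutrient L-serine, so anyone using it as the sole baseline sells L-serine's survival benefit short.

I've also been reading about RNA interference, where a control RNA intended to silence nothing can reduce reporter expression, perhaps through a short accidental match. Test RNAs that reduce it equally then look neutral. What links these is a yardstick that has shifted along with the thing measured.

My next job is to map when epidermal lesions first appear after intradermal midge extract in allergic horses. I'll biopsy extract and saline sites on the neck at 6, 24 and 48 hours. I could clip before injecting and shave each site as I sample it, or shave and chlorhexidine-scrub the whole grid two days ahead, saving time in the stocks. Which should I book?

The second option gives all my reference sites days to react to something besides the injection. If that reaction resembles the one I'm after, I'll subtract away real signal. The saline sites would be my D-serine, and mild early lesions, like those test RNAs, would look no different from control. I'd date the onset too late or miss it.

Horse skin can indeed carry microscopic ulcers and dermatitis for days after shaving and scrubbing, with nothing visible, and all three biopsies would fall in that period. I'll clip gently and shave immediately before each punch. That ought to leave too little time for inflammation, but it hasn't been validated, so I'll also take untouched and prepared, uninjected skin. I'll score the epidermis blind and credit the extract only with lesions beyond those at prepared control sites.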